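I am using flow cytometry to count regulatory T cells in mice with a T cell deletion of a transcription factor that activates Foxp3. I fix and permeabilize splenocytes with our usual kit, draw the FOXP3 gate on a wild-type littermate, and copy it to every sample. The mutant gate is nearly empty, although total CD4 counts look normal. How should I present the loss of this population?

The factor you deleted activates the very marker you gate on. Surviving cells could hold less FOXP3 and fall below a gate that suits wild type perfectly. Compare fixation and permeabilization conditions and a brighter conjugate on mutant cells, judging specific signal against conventional T cells and a fluorescence-minus-one control. Then rerun both genotypes with the most sensitive specific protocol. Cross-check with a lineage reporter if available, and present cell number separately from fluorescence per cell. Until you can show detection of these cells in a mutant, report only that few were detected with this stain.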